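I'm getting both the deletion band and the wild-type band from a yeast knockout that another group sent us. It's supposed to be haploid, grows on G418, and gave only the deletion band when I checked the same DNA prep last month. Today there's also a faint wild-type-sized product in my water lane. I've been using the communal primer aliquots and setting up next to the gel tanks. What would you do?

I'd treat this as PCR contamination and keep the strain. The water lane has a wild-type-sized product, and the same DNA gave only the deletion band last month, so the yeast is very unlikely to be at fault.

The likeliest source is wild-type amplicon in the communal primers or another shared reagent, followed by carryover from the gel area and its pipettes. Your DNA tube may also have picked some up. Replacing things is cheaper than tracing the source, so take fresh water, buffer, dNTPs and polymerase, and make your own primer dilutions from clean stocks, reordering if those are doubtful. Move to a bench away from the gels, wipe it with freshly diluted 10% bleach, leave that for ten minutes, and rinse with water. Ethanol won't destroy DNA. Use filter tips and pipettes that never handle PCR products.

Then run the old prep, a fresh prep from a single colony, a wild-type control and two water blanks for about 30 cycles. Close one blank before opening any DNA, handle the other alongside the samples, and add the wild-type template last.

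If the blanks are clean and both preps give only the deletion band, carry on with your experiments. If only the old prep gives both bands, discard it. A band in both blanks means a reagent or pipette is still contaminated, while one in just the second points to handling. For stubborn contamination, switch to a pair with at least one primer outside the old amplicon, so that the old product can't amplify.

I'd question the strain only if fresh DNA gives both bands with clean blanks. In that case, streak on G418 and test several colonies with junction primers and a pair inside the open reading frame, since resistance doesn't exclude a remaining wild-type copy. A mixed culture will resolve on streaking, whereas a diploid or duplication won't.

Do warn whoever shares those primers, as their genotyping may be affected too.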